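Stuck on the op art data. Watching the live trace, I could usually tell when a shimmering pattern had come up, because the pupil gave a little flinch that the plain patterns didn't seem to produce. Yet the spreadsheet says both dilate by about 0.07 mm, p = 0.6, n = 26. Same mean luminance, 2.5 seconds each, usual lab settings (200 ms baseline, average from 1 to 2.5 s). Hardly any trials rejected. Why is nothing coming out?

Your averaging window probably misses the flinch. Patterns can trigger a brief constriction even at constant mean luminance, typically starting within half a second and bottoming out around 600 to 900 ms. By averaging from 1 to 2.5 seconds, you mostly measure the later dilation, which both conditions may share.

Plot the two average traces and their difference, from 200 ms before onset to the end. Keep your baseline and rescore from 0 to 2.5 seconds. Since that dilutes a brief dip, also take the mean from about 0.3 to 1 second and the slope over roughly 400 to 650 ms, then compare conditions within participants. Choose the exact windows from both conditions pooled, or use a cluster permutation test over the whole trace. As this is a second look, label it exploratory and fix the windows in advance next time.

A dip may partly reflect seeing the shimmer, but contrast or spatial frequency could also cause it. To check, add non-shimmering controls matched on both, and compare viewers who do and do not see shimmer in the same pattern.

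If there is no dip, compare a few raw and cleaned trials. Heavy smoothing or an overeager blink detector can erase a quick constriction without rejecting the trial, in which case relax those settings. Check gaze and eyelid data too, since a jump lasting only tens of milliseconds suggests an eye movement or partial blink.

Should the raw traces look alike, have someone hide the labels and see whether you can still pick out the shimmering trials. Chance performance would suggest that a few memorable flinches misled you.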